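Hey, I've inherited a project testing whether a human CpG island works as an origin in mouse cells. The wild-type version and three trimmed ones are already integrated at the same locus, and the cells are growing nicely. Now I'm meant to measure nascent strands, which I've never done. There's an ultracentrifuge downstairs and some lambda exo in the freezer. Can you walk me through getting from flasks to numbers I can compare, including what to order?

You'll size-select short DNA, digest away whatever lacks an RNA primer, then run qPCR. Order DNAzol, proteinase K, RNase-free sucrose, gradient tubes, T4 polynucleotide kinase, ATP, RNase A, SYBR mix, primers and fresh exo.

1. Extract DNA gently from 100 million subconfluent cells per line, keeping everything RNase-free.
2. Heat-denature, chill and spin through 5 to 30% neutral sucrose (SW28, 24,000 rpm, about 20 hours).
3. Check fractions on a gel and pool 0.5 to 2 kb, avoiding Okazaki fragments.
4. Phosphorylate, digest overnight with exo, purify and repeat.
5. Quantify the cassette, a known mouse origin and a non-origin against each line's genomic DNA. Keep cassette amplicons equally far from the likely initiation motifs (often G-quadruplexes), even if that takes different primers, since trimming can pull a shared amplicon closer and inflate its signal.
6. Compare cassette/mouse origin ratios across three independent preps.

Practise on wild type first, trying several amplicons to locate the peak and aiming for roughly tenfold over background. An aliquot treated with RNase before digestion should lose that enrichment.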